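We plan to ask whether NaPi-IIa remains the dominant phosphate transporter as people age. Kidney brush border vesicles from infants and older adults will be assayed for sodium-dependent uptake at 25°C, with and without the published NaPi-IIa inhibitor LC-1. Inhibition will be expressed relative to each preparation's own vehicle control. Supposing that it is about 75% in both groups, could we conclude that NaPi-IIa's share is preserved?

Unequal vesicle yield is the usual worry, but it cancels when each preparation is its own reference. The weaker point is that sensitivity to one compound is being used to identify one contributor. When a treatment also reaches a related process feeding the same measurement, the two become indistinguishable. Botanists meet this when repeated iodide treatment, intended to remove peroxide from petals, also raises the superoxide signal by an unknown route, leaving either oxidant able to explain a change in cell shape.

Here the related contributors are NaPi-IIb and IIc. If their share grows while NaPi-IIa's shrinks, a drug that hits them all could conceal the shift.

LC-1 is such a drug. It blocks all three SLC34 transporters and overstates human NaPi-IIa by roughly 20–40 percentage points, so the result would show only that the family's share is preserved. NaPi-IIa itself carries about 60% in infants and 40% in older adults, on limited evidence. Add a parallel arm with the selective inhibitor BAY-767, titrated up to 100 µM. Compare ages on the BAY-767-sensitive fraction, assigning LC-1's additional inhibition to NaPi-IIb/c and the remainder to non-SLC34 transport.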